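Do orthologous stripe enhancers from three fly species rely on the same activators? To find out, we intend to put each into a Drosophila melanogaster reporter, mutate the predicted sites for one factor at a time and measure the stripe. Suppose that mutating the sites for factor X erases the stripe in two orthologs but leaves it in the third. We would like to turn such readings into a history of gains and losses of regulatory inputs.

A stripe requires activation and freedom from effective repression. Its loss can therefore mean that either condition failed, and a species difference could lie in either. In even-skipped stripe 2+7 embryo reporters, mutating predicted Caudal sites removes stripe 2 by unleashing Hunchback. Mutating Hunchback sites only slightly weakens that stripe, but restores it in the Caudal-site mutant.

It follows that removing a released repressor's sites should undo the loss, while adding no expression where that repressor is still blocked. So choose a factor found in the stripe's cells that represses elsewhere. For each ortholog, compare the wild type, X-site mutant, candidate-site mutant and double at a shared insertion site. Infer blocking where the candidate mutation rescues without elevating the intact ortholog.

Is this sure to work? You can rely on the stripe 2 result, and on single mutants being unable to separate the explanations. Extension to other orthologs is unestablished, and any given candidate is only worth trying, since no rescue leaves activation or another repressor possible. Build the doubles, and score unresolved sites on the tree as "required."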